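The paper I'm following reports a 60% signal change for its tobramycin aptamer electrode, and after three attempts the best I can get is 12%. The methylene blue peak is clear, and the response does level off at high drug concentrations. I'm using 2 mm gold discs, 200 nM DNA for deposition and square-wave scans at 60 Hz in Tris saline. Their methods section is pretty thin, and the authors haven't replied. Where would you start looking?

I'd start with the square-wave frequency. These sensors report a change in electron transfer rate, so the same electrode can give a large increase, almost nothing or a decrease depending on frequency, and 60 Hz may be near the crossover. Your clear peak and plateau suggest that the sensor basically works. Scan one electrode from about 5 to 1,000 Hz at 25 mV amplitude, first in blank buffer and then with saturating tobramycin, and plot percentage change against frequency. If you find both positive and negative responses, subtract them, since the paper's 60% could be such a differential figure. Check their plots for the amplitude and baseline subtraction too.

Packing density comes next. Crowded strands can't move freely, and the same deposition concentration gives different coverage in different labs. Try 20, 50, 200 and 500 nM for an hour each, with three electrodes per condition and an overnight backfill in about 2 mM mercaptohexanol. Integrate the methylene blue peak in a slow cyclic voltammogram to compare coverage, and repeat the frequency sweep, because the optimum can move.

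Then look at the buffer. Tobramycin is a polycation, so salt, magnesium and pH affect both binding and the aptamer's starting fold. If their recipe is missing, try 20 mM Tris and 100 mM NaCl at pH 7.4, with and without 5 mM magnesium chloride. Take your blank on an electrode that has never seen drug, since carryover shrinks the apparent change. Temperature can shift the starting fold too, and a strand already in its binding shape gives little signal. It may not matter for this aptamer, but if the gain stays low, repeat the sweep at 21, 25 and 35 °C, with a fresh blank and the Tris pH adjusted at each.

If none of that helps, compare your construct with theirs, including length, linker and label position. Full-length and truncated aminoglycoside aptamers, or RNA and DNA versions, can give very different gains, and the details are often in the group's earlier papers or a thesis. Run a scrambled strand before reordering, because high tobramycin concentrations can produce a saturating response through nonspecific binding to DNA. A specific, repeatable 30 to 40% is plenty to work with.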